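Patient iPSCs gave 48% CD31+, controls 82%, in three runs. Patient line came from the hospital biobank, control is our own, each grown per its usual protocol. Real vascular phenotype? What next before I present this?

It could be real, but you can't tell yet, because genotype is confounded with line origin and culture protocol. Three runs show that the gap is reproducible, but it is still one line against one, and healthy lines can differ this much.

These are the explanations I'd consider, likeliest first:

- Culture history. Medium, matrix and passaging all affect the response to induction, so find out what each line is grown in. With inducible SOX17 and FGF2, cells kept in mTeSR1 can convert less completely than cells adapted to albumin-free E8, possibly by as much as your gap, though this may not hold for every line or for other methods. Grow both lines under one protocol for at least three passages, choosing E8 if you use SOX17, then differentiate them side by side with the same reagent lots and matched starting density. Keep a culture of each in its original medium to see whether the switch matters.
- Ordinary line variation. Each line has its own optimum, so try three seeding densities and, if you use CHIR99021, your usual dose and 2 µM either side. Compare each line at its best.
- Line quality. Check both for mycoplasma, STR identity, pluripotency markers and copy number changes, including 20q11.21 gain, which routine karyotyping often misses. Confirm the patient variant if known, and return to an earlier vial if anything fails.
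- A disease effect. This becomes credible if the gap survives those checks and appears in independent lines.

Send the mycoplasma test now and start the matched culture, which is the most informative quick experiment. Run three differentiations, measuring CD31 with VE-cadherin by flow and recording absolute yields, since a low percentage can simply mean that other cells overgrew. An early mesoderm stain and a harvest two days later than usual will help reveal an upstream problem or a delay.

If the gap persists, the strongest test is an isogenic corrected line. Failing that, aim for three donors per group, ideally with controls from the same biobank. Compare barrier function or sprouting in sorted cells too, because differentiation efficiency says little about vascular function.

You can present it now as preliminary. Show all three runs and say, "One patient line gave fewer CD31+ cells than one control line, maintained under different conditions; matched comparisons are next."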